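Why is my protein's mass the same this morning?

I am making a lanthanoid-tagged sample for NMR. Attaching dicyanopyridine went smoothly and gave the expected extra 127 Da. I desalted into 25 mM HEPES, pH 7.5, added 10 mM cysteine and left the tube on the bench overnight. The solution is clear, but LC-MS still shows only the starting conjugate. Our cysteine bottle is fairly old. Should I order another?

Most people would reach for fresh cysteine and leave the reaction another day. However, your result is what I would expect even from a new bottle. Millimolar aminothiol works for related cyanopyridine ligations, but this protein-bound group reacts far more slowly and depends on salt.

You need to change two things together. Adding NaCl alone will probably get you only one of the two condensations, as the reaction tends to stall there below 100 mM cysteine.

Make up the mixture so that it finally contains 50 µM protein, **300 mM NaCl, 0.5 M cysteine**, 50 mM Tris-HCl and 10 mM TCEP to keep cystine from precipitating. Make sure the pH is 7.5, and give it half an hour at 25 °C. Your current peak should move up by 208 Da. If it moves by 104 Da, recheck salt and cysteine before suspecting oxidation. Desalt only once it has finished.

Salt might screen charge repulsion, although that is untested, and its benefit may differ between proteins. If yours needs gentler treatment, follow the mass over time at several concentrations of each ingredient.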